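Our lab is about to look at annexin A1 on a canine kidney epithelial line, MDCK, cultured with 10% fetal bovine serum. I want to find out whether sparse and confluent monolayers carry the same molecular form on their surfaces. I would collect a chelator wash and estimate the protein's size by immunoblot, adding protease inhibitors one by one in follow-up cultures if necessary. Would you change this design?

I would add a combined treatment to the follow-up. A band that survives each inhibitor separately can still yield to a mixture. Annexin A2 on HUV-EC-C cells behaves this way during recovery from EGTA stripping. Chymostatin or α2-antiplasmin merely weakens its 33 kDa fragment, yet 24 hours with both in 2% serum leaves the surface protein nearly all at 36 kDa. The same treatment boosts release and one fragment in the medium.

Whether it helps annexin A1 on kidney cells is something your pilot must establish. First run the wash next to lysate prepared just afterwards, using an antibody against the C-terminus. Should the wash contain a shorter species, set up four cultures at each density: untreated, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and both. After 24 hours, blot washes and media. Note any band that moves slightly or sharpens, even if it barely fades.

Drop treatments that leave fragments in the wash or alter release enough to confuse the density comparison. If any remain, use the one with the fewest additions.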